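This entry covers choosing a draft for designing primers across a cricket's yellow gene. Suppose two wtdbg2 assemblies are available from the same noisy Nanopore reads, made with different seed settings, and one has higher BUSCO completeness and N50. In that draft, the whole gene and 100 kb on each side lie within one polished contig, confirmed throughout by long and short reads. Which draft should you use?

1. Consider what another run could add. In an aphid, ordinary and homopolymer-compressed seeds can yield different genes and breaks, which justifies comparing and possibly merging runs when the whole genome matters.

2. Locate your target. Here it already lies in a complete, validated contig, so extra sequence or joins elsewhere would not improve the template.

3. Record the contig and coordinates so that others can trace the design.

4. Use the higher-scoring draft without merging, and design the primers as usual.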